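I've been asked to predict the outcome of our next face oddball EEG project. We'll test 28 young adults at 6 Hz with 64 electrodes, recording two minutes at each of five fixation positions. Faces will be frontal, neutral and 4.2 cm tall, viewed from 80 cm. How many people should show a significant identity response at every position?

Those dimensions work out to 3°, so we're asking for a fine distinction from a miniature seen once. Packing everything near the fovea sounds helpful, but discrimination can suffer, possibly because small details take more than a glance to gather.

For facial identity the loss is steep. Each test succeeds about 60% of the time, and 0.6 to the fifth power gives a conservative 8% passing throughout. One in seven is more realistic, so I expect about four people. Most of the rest will pass only here and there, and look deficient or selective when they may be neither. Central fixation won't rescue them.

I'll recommend at least 6.7°, where detection flattens out, which means 9.4 cm at our distance. That should give about 18 complete sets. If we're cut to one position, I'll use that size with the cross just below the nasion, a tentative but sensible choice, and expect about four misses.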